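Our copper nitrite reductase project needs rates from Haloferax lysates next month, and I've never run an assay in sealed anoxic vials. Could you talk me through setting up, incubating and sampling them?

I'd use 10 mL serum vials holding 2 mL of reaction, with reduced methyl viologen as donor, and follow nitrite loss by the Griess assay. Keep about 2 M NaCl in both lysis and assay buffers, because many Haloferax enzymes lose activity in low salt, and leave out EDTA to protect the copper.

Start with 50 mM phosphate at pH 7, the salt, 1 mM methyl viologen and 1 mM nitrite. Seal with butyl stoppers and crimps, then bubble with nitrogen or argon for ten minutes through a long needle, with a short one as a vent. Remove the vent first to leave slight overpressure. Flush only the headspace of the lysate, on ice, since foaming denatures protein. Make fresh 100 mM dithionite in anoxic 100 mM bicarbonate in another sealed vial.

Inject roughly 20 to 200 µg of protein with a gas-flushed syringe and warm for five minutes in a 40 °C water bath. Start with 100 µL of dithionite. The mixture should turn blue and stay blue. Fading means that oxygen has entered or the reductant has run out.

At 0, 2, 5, 10 and 20 minutes, withdraw 100 µL with a flushed syringe and fine needle. Immediately vortex it in air until colourless, which stops the reaction and removes dithionite. Dilute about 25-fold, add Griess reagents and read at 540 nm against standards in the same oxidised mixture. Rinse syringes promptly, as drying brine seizes the plungers.

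Run triplicates alongside no-lysate, boiled-lysate and no-donor controls. Use the linear region, ideally the first 20 to 30% of nitrite consumed, subtract the chemical blank, and check that doubling the lysate doubles the rate. If the blank is troublesome, try 5 mM ascorbate with 0.1 mM PMS, checking for ascorbate interference in the Griess assay.

Practise beforehand until buffer-only vials stay blue through five samplings, and grow your cells under denitrifying conditions, since aerobic cultures may contain little enzyme.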